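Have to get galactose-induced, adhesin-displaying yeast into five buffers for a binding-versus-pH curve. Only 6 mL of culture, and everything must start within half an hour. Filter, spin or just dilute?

For most adhesins, spin once, gently, then dilute. That removes the medium's buffering and gives every sample the same handling.

1. Prepare five tubes with 0.9 mL of 50 mM buffer, matched for salt.
2. Spin all 6 mL at 1,000 g for three minutes and drain well.
3. Resuspend in 0.6 mL of saline with a wide-bore tip. Don't vortex, since shear activates some adhesins.
4. Add 100 µL per tube, equilibrate for five minutes, and start.

This takes about fifteen minutes and keeps roughly the original density. Check each final pH afterwards.

If you can afford tenfold fewer cells, direct dilution is gentler, and preferable for a force-sensitive adhesin like Als5p. Even one spin with gentle resuspension can raise Als5p binding, so spun cells let you compare pH values but may overstate binding in culture. Filter only if the cells pellet badly, as recovery can be uneven.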